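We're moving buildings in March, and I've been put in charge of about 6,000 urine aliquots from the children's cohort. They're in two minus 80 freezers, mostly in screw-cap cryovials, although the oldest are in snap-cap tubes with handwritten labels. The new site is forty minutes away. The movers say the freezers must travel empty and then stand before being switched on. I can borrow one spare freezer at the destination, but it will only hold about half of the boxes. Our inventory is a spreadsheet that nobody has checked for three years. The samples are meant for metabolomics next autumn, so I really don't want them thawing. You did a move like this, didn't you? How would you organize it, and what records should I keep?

I haven't done a move myself, but I'd move one freezer at a time, allowing about a week.

1. Beforehand, confirm that the spare holds minus 80 and fits the fuller freezer's contents. If it doesn't, rent extra space.
2. Check the inventory one box at a time on dry ice. Number and photograph every box, and put snap-cap tubes in secured, labeled boxes, since lids pop and ink rubs off.
3. Rehearse with a dummy box, then take freezer A's samples to the spare, buried in dry ice with a logger in each shipper. Allow roughly 10 to 15 kg per shipper, plus reserves, and use a courier with a separate, ventilated cargo area.
4. Defrost and move A, let it stand as instructed (often 24 hours), then run it until it has held temperature for 24 to 48 hours. Test the alarm.
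5. Transfer B's samples into A, then move B the same way. Keep the spare until both are reliable.

Record each box's old and new positions, departure and arrival times, handler and logger trace, plus any discrepancies or suspected thaws. Keep the original spreadsheet unchanged, and check whether your ethics approval names the storage site.

If children have duplicate aliquots, send them on separate trips. Bag the boxes too, since carbon dioxide can seep into tubes and shift the pH.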